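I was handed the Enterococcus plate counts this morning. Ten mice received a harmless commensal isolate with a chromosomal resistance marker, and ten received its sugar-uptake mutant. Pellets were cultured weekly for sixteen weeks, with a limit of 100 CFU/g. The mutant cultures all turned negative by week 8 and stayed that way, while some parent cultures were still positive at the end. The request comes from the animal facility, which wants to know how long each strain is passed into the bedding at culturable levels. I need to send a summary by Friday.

Do I need anything beyond pellets? I would if I meant to say that the mutant had left the intestine. Bacteria can remain in gut contents through many weeks of negative fecal cultures, so a claim about final colonization calls for plating separate segments at necropsy, including those from negative mice.

But the facility is asking about what reaches the bedding. That is shedding, which pellets measure directly. Finding the mutant in a cecum would not alter any date in my answer, so I will use the existing counts and request no dissections.

For each mouse, I will record the last positive week and the first week of sustained negativity, since detectable shedding ended somewhere between them. I will read each whole series so that an isolated blank is not mistaken for the end. Mice still positive at week 16 are right-censored.

Then I will plot the fraction shedding and their counts by week for each strain. Friday's summary will give the duration of detectable shedding, with weekly sampling and the 100 CFU/g limit stated.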